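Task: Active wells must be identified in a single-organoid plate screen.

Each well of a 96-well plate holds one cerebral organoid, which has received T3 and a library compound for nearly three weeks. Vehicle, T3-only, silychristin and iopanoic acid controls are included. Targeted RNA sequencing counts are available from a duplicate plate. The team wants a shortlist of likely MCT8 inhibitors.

Likely error: Ranking compounds by suppression of a T3 gene signature can discard real inhibitors. With chronic T3, even silychristin can score above T3 alone. Reversing the ranking will not identify transport blockers either, because iopanoic acid also raises these transcripts.

Action: Score the medium before lysing the remaining plate.

1. Exchange the medium completely, and fill several empty wells with the same T3 medium.
2. Sample every well after the same interval of 48–72 hours, and measure T3 by ELISA.
3. Compute depletion as 1 − (sample T3 / organoid-free T3).
4. Provided silychristin clearly lowers depletion relative to T3 alone, shortlist compounds that also lower it. Exclude wells with shrunken or apoptotic organoids.
5. Retest hits by LC-MS/MS, using six to ten organoids in 4 mL. Determine 3,3′-T2 / (3,3′-T2 + 3′-T1). Values resembling T3 alone support a transport effect, and values near one support a deiodinase effect.

Caution: Only one reference compound supports each pattern, and off-target actions are possible. Derive thresholds from pilot plates for each line.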